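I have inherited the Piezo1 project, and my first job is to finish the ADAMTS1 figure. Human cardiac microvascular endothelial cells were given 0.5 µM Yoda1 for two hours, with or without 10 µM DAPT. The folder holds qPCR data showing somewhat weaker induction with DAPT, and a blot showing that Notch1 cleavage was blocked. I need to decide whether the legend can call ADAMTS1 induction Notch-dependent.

What else could weaken induction? Everything here starts with cation entry, and this dose of DAPT can cut Yoda1's calcium signal by roughly 30%. A calcium-driven gene could fall with no involvement of Notch, and the blot would look the same.

So I need fura-2 recordings with DAPT present, dosed and timed as for the qPCR. I will integrate the baseline-subtracted 340/380 ratio over a fixed window covering the plateau, subtract the matching wells without Yoda1, and calculate the loss as 1 − (DAPT area / vehicle area). The 30% figure is thinly supported, so I want my own. Even that cannot be subtracted from the transcript loss, since transcription need not follow calcium linearly.

I also need a block that spares calcium. The ADAM10 inhibitor GI254023X at 5 µM should serve, alongside NOTCH1 knockdown because both proteases have other substrates. I will check calcium and cleaved Notch1 for each.

If they reduce induction with calcium intact, I can claim Notch dependence. Until then, the legend should say that reduced calcium entry could explain DAPT's effect.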